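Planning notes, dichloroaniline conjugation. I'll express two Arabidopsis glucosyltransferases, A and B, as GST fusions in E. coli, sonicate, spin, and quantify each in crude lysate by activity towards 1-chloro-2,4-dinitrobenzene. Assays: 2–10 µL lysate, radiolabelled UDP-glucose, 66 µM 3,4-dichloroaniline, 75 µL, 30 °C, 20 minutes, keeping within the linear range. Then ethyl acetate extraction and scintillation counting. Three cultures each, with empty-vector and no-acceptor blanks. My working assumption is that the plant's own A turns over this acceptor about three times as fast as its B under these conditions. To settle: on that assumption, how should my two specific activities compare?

Let's start with what the tag does besides reporting how much enzyme we have. GST adds about 26 kDa and dimerises, so it could affect folding or access. But plant glucosyltransferases bind their substrates in a cleft between two domains and generally tolerate N-terminal fusions. Both enzymes carry the same tag on the same overall fold, so to erase the difference it would have to hinder A three times as much as B. Nothing here suggests that.

The lysate brings host enzymes, and chlorodinitrobenzene also reacts with glutathione spontaneously. After subtracting the chemical rate, host activity should be small beside a reasonably expressed fusion. Sonication and proteolysis could leave some active GST without a working partner, but that distorts our ratio only if it differs substantially between constructs. An empty vector that makes free GST is the right blank for glucosylation, though we shouldn't subtract its GST activity.

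Ethyl acetate leaves UDP-glucose in the water, along with some product, and can quench counting slightly. Both enzymes make the same N-glucoside, however, so recovery and counting efficiency cancel. Tube losses and acceptor solvent are likewise shared, and our blanks cover labelling of lysate components.

We should therefore expect A's specific activity to be about three times B's, using blank-corrected, linear rates per unit of GST activity. That normalisation counts tags, so it compares the enzymes per molecule, and their similar masses make the ratio per milligram much the same.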